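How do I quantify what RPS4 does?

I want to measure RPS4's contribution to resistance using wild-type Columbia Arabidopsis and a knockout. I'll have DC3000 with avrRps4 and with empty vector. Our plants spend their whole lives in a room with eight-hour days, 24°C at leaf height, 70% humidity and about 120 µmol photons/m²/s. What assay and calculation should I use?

Best answer: Comparing final growth after removing one gene can understate its role, provided that a substitute is active. In Columbia at 22°C, backup resistance involving SNC1 can make this knockout look like wild type. Your room, though, is already at 24°C, the recommended setting at which the backup fades and RPS4 still works. Run the standard assay there.

Infiltrate four-week-old plants of both genotypes with each strain at 5×10⁴ CFU/mL, and count on days 0, 2 and 4. Protection is the mean log10 count with empty vector minus that with effector. Findings vary between labs, so check in these same counts that wild type is protected and the knockout isn't. Then report wild-type protection minus knockout protection, with the accession and temperature.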